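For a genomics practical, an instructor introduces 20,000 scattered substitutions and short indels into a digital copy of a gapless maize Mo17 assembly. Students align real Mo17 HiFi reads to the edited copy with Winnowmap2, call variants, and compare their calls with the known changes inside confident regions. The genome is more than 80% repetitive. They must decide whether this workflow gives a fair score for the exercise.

**1. Does the repeat content alone call for a different workflow?**

No. The serious trouble comes when repeats are combined with structural divergence, as when one maize inbred is mapped to another. Reads from unshared sequence then land confidently on look-alike repeats and cause false calls within trusted regions. In that setting, one expects lower F1 from Winnowmap2 than from minimap2 and checks for mismapping by filtering simulated reads according to their source.

**2. Which detail settles the matter here?**

Both reads and reference come from Mo17. The small edits remove no long stretches, so each read still has its proper location. A filter based on source would discard almost nothing, and the students can continue with Winnowmap2 and their mask.

**3. How should the score be calculated?**

After diploid calling and routine filtering, precision P is the fraction of calls matching the known changes, and recall R is the fraction of those changes recovered, both within confident regions. Students report these with F1 = 2PR/(P+R), separately for SNVs and indels. The scores should not be extended to other inbreds.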